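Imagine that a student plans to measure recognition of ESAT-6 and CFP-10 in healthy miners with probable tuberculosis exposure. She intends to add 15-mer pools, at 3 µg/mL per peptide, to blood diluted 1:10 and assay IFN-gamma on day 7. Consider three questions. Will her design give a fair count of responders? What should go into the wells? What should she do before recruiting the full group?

In week-long diluted blood, these pools draw little or no IFN-gamma from most exposed adults, even though they work in overnight ELISpot.

**Will the count be fair?** She should expect it to be low. The recombinant proteins give much stronger signals in this culture, and two to three times as many donors respond. A blank peptide well would not show that a miner lacks responsive T cells.

**What goes into the wells?** She should use each protein at 5 µg/mL in 1 mL of diluted blood. Separate wells need an irrelevant protein, prepared identically and with comparable endotoxin, because some of the added signal may be nonspecific. Unexposed donors supply the positivity threshold.

**What comes before recruitment?** Not every laboratory sees the same gap, so she should test both formats in a few known responders and unexposed people, and confirm that her pools work overnight. Any signal in the negative controls needs resolving first. Unless her peptides succeed at day 7, she should test the miners with protein.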